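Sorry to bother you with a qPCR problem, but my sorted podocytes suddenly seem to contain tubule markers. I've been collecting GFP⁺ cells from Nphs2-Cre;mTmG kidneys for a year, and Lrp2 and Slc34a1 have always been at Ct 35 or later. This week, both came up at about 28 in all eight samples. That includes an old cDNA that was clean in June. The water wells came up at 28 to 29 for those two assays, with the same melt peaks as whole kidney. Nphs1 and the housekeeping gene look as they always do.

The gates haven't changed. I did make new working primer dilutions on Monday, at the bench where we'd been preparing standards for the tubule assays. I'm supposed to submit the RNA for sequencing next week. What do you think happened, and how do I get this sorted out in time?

You most likely contaminated Monday's primer dilutions with tubule standard or amplicon. The water wells contain as much target as the samples, and a previously clean cDNA now matches them, so the signal is entering during qPCR setup. The kidney-like melt peaks point to real product rather than primer dimer. Nothing here suggests that your sort or RNA has changed.

Discard those dilutions and the water used to make them. Prepare new ones at a bench that never sees standards or PCR products, using unopened water, filter tips and clean pipettes. Then run one plate comparing old and new primers, keeping back a little of each old dilution just for this and loading it last. Use fresh master mix throughout, and test water, the June cDNA and whole kidney in triplicate. If the primers are the source, the old ones will give about 28 in water, while the new ones leave it blank and return the June sample to 35 or later. You can then rerun all eight samples the same day.

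If water is still positive with the new dilutions, suspect the primer stocks, which may have been opened at that bench too. I'd order replacements today, since they're cheap and delivery is the main threat to your deadline. If both sets are clean, the previous master mix, water or pipettes were responsible. If water is clean but the cDNAs stay positive, those tubes may have picked up template, so make fresh cDNA from a little RNA and include a no-RT control. For stubborn contamination, use primers outside the region in the standards, or another proximal tubule marker such as Cubn.

Keep your sequencing slot, and set aside the submission RNA now, away from that bench. Submit once the blanks are clean and the samples are back at their usual values. To prevent a repeat, clean the bench and pipette exteriors with fresh 10% bleach followed by water, since ethanol won't destroy DNA, and freeze primers in small aliquots.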